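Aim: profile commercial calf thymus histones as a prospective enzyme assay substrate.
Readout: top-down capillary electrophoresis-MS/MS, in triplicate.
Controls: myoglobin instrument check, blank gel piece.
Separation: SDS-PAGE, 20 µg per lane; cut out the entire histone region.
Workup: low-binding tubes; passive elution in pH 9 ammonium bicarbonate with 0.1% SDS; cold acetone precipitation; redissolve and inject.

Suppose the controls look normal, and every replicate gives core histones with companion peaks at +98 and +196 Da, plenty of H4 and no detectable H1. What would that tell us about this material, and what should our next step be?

Steps of 98 Da on histones invite a reading of phosphate or sulfate. Covalent phosphorylation adds 80 Da, however, so that does not fit. Noncovalent sulfuric or phosphoric acid does add 98, and both cling to basic proteins, making carryover from the supplier's extraction conceivable. Yet electrophoresis in SDS should remove most of the original counterions.

What else have these proteins met? Acetone precipitation is ordinarily harmless enough when the readout is a gel or peptide identification, where partial modification easily goes unnoticed. Here it follows an alkaline elution, the proteins are rich in lysine, and intact mass is the readout. Acetone can condense to mesityl oxide, whose addition to protein nucleophiles gives 98 Da, or 196 Da twice over. That makes a workup artifact a serious candidate. The increment would be about 98.07 Da, against 97.97 for the acids, although neither would establish that the bottle contains it.

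Does the missing H1 say more? Passive elution and precipitation rely on proteins leaving the gel, pelleting and redissolving with broadly similar efficiency. H1 is larger than the core histones and exceptionally lysine rich, so it could behave differently at any of those steps. Abundant H4, the smallest of them, shows only that H4 is recovered. Cutting out the entire region makes a missed band unlikely, and low-binding tubes reduce adsorption, but neither guarantees recovery. H1 might also truly be absent from this product.

The controls cannot separate these explanations. Myoglobin tests the instrument without undergoing the workup, the blank gel contains no protein to modify or lose, and triplicates repeat any systematic bias.

The result would therefore establish that core histones are present, while leaving their native modification state and the H1 content unsettled. Next, run the same lot by CE-MS/MS without gel or acetone, simply desalting it into a volatile acidic solution. If the companions vanish or H1 appears, attribute that difference to sample handling and use the direct profile. If either finding persists, provisionally assign it to the material and judge substrate suitability accordingly.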